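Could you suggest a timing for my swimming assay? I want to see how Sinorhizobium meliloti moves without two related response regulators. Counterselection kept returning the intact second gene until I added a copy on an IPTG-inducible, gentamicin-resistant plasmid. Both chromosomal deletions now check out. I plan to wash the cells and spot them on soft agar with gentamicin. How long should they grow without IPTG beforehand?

Before choosing a washout time, find out whether the strain still needs that plasmid. Recombination can strongly favor the original allele even when the deletion is harmless. Your proposed plates could also mislead you, since a trace of regulator may sustain swimming, while gentamicin and plasmid carriage can change halo size through growth.

1. Save a stock, then serially passage three cultures for several days in rich broth lacking gentamicin and IPTG, allowing about ten generations per transfer.
2. At every transfer, isolate colonies and patch them with and without gentamicin. Save the first sensitive ones.
3. Check both loci, the backbone, and an internal fragment of the supplied gene by PCR.
4. Sequence these clones, your current strain, and its parent. Matching clones may share an inherited suppressor.
5. For any additional mutation, express the intact gene in a cured clone, verify expression, and look for impaired growth. Separately, knock it out in the parent and test swimming.
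6. Compare halos and growth curves with plasmid-free wild type and singles in unsupplemented media.

I cannot promise viability for your pair. Return to washout, with residual protein measurements, if only the control sheds the plasmid, or if cured cells are very sick or suppressor-dependent.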